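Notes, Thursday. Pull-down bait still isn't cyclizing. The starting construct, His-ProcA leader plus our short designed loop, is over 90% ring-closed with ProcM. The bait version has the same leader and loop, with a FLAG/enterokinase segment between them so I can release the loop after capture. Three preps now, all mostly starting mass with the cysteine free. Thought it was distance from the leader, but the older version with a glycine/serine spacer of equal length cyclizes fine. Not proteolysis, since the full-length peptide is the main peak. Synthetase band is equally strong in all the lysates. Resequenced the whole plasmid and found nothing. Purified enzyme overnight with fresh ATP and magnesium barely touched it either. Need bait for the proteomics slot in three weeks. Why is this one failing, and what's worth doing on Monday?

My best bet is that ProcM dislikes the acidic FLAG segment next to the loop. Everything after the leader is part of the substrate, and ProcM's tolerance of diverse cores need not extend to tags. The equal-length spacer works, and unchanged mass means the bait stalls at dehydration, before ring closure. The charge could disrupt substrate engagement generally, or the residues immediately before the dehydration site could be the problem.

On Monday I'll stop repeating this prep and order three constructs in parallel:

1. I'll move FLAG ahead of the leader and restore the original leader/loop junction. This is likeliest to work, and LahT150 can release the loop if the native cleavage motif is intact.
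2. I'll replace FLAG with the more neutral HA tag, which can restore cyclization by ProcM, and capture with anti-HA or the His tag. That removes the enterokinase site (FLAG's own DDDDK), so I'll add a TEV site and short glycine spacer. TEV offers gentler release than a broad protease.
3. I'll keep FLAG internal but add about five neutral residues before the loop. This is the longest shot. Rescue would implicate the immediate neighbors, while failure would suggest a longer-range effect, possibly charge.

I'll express 50 mL of each beside the starting construct, then look for loss of 18 Da and no NEM adduct after TCEP. Both checks matter because cyclization is mass neutral.

Meanwhile, I'll scale up the starting construct as a fallback, using its His tag for capture and a leader-only control for background. If nothing new works by day ten, that goes to proteomics.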